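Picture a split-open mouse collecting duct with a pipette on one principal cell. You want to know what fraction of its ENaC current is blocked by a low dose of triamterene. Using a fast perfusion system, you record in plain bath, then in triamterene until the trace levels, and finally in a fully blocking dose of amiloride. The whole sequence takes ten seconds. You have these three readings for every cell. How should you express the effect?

Take the simple ratio of the current with the drug to the current before it. First subtract the reading in amiloride from each of the other two, so that you are dealing only with ENaC. The fraction blocked is then one minus the triamterene value divided by the initial value. Work that out for each cell, summarize by animal, and show the absolute currents as well.

Now, you may remember that this very preparation causes trouble when we apply trypsin. That experiment takes minutes. Over that span, the collecting duct current rises by itself, and the protease response reaches a peak and falls away. We then need a fixed reading time, and we subtract the mean ratio from cells given a mock exchange.

But look at the clock in today's experiment. All three readings fall within ten seconds, and a drift that needs minutes contributes practically nothing. A reversible pore blocker also settles to a true equilibrium, so the level stretch of your trace is the quantity you want. Go ahead and use it.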